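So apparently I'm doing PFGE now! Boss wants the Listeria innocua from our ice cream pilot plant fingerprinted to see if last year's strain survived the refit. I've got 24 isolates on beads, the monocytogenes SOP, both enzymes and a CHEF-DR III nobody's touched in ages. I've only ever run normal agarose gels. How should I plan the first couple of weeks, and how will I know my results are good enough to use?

Spend week one proving the machine and method, and week two on the collection. Your monocytogenes SOP should work for innocua, though some clones give no ApaI pattern. First check that you have last year's isolate, since the comparison depends on it, and get pulsed-field agarose and the size standard, usually XbaI-digested Salmonella Braenderup H9812. That needs containment level 2, so use a commercial lambda ladder if you lack it.

Clean and level the tank, inspect the electrodes, and confirm that the pump and chiller hold 14 °C. Run the standard alone while streaking out four isolates, then take those through the whole SOP. Typical settings are 1% agarose, 0.5× TBE, 6 V/cm, 120° and 4 to 40 second switching for about 19 hours. Don't shorten the washes, because leftover lysis reagents inhibit digestion.

In week two, make the remaining plugs with spares, and run AscI, then ApaI. Put standards in the outer and middle lanes, and last year's isolate on every gel.

Results are usable when standards resolve sharply, there are no ghost bands from partial digestion, and independently made duplicates match. Identical patterns with both enzymes support survival, although reintroduction looks the same. Rerun near matches side by side, and sequence them if the decision is costly.

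If an isolate cuts with AscI but not ApaI, repeat once from a fresh plug beside an isolate known to cut with ApaI. If only ApaI fails again and that control works, record "ApaI non-typeable" and compare by AscI, since dropping the isolate could hide your survivor. Report such matches as resting on one enzyme, and confirm by sequencing if you can.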